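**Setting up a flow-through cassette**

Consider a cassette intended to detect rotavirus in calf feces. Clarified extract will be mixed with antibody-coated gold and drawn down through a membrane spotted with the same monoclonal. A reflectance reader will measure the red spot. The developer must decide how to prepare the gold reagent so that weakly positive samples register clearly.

A generous excess of detector may backfire. In lumpy skin disease virus lateral flow strips using one monoclonal on both sides, additional gold or antibody per particle lowers the signal. The direction varies between laboratories, so for a cassette, begin by measuring it. Test 0.5, 1, 1.5 and 2 times the minimum salt-stabilizing loading, each across optical densities of roughly 0.5–8 at constant volume, with blanks. Prefer antibodies against two distinct epitopes, similarly titrated, whenever their blanks are clean. Select the condition giving the strongest weak-positive spot without background.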